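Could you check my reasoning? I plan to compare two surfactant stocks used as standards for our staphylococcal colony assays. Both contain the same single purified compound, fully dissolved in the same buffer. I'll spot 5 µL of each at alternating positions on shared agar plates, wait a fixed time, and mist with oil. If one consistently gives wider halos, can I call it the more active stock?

Uneven drying between plates is the usual worry, but your stocks share every plate.

A subtler issue is that you are inferring strength from distance. A measure that also rewards easy movement favours whichever substance travels best. That is apparently why halos can misrank staphylococci: poorly soluble phenol-soluble modulins stay near the colony, and it takes a drop-spreading test of the extract to reveal their activity.

That error requires molecules that differ in mobility, however. You have one compound in one buffer, so neither stock contains a better traveller. Mist, photograph immediately, and compare the halos. If the difference exceeds replicate error, you can call that stock more active without adding a drop assay.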